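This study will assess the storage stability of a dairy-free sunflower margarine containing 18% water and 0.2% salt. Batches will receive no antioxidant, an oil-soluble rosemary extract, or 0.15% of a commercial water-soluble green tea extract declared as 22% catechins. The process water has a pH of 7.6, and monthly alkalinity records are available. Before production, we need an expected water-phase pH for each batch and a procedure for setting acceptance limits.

Most analysts would begin with the catechin concentration and a pKa near 8, arriving at pH 6 to 7. That answer can be two or more units too high because it omits 78% of the powder. Catechins keep best near or below pH 4, so a supplier may add food acid, and a few percent could exhaust the bicarbonate in our water. We will therefore base the prediction on the complete preparation.

1. We will review the specification for acidulants, carriers and solution pH, treating the low catechin content as a sign of a formulated blend.

2. We will divide the dose by the water fraction. Here, 1.5 g/kg divided by 0.18 gives about 8.3 g/L.

3. We will provisionally assume roughly pH 4.3 for the tea batch and little change for the rosemary batch. The salt should matter little. The tea estimate rests on a single product whose acidification is unconfirmed, and another brand or very alkaline water may give a much smaller fall.

4. We will dissolve our lot at 8.3 g/L in process water and measure its pH. This is the deciding measurement, and no limits will be fixed without it.

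5. We will prepare the same concentration in distilled water and, if it starts below pH 4.5, titrate it to that point with standard base. For months when the alkalinity is less than this base demand, both in milliequivalents per litre, we will predict a pH below 4.5. Otherwise, we will predict a higher value.

6. We will melt each finished margarine at 80 °C until it separates, withdraw the water and read it at room temperature alongside the extract-free batch.

The storage comparison will also include an extract-free margarine acidified to match the tea batch. Acidity alters metal solubility and catechin stability, so differences in oxidation cannot automatically be credited to antioxidant content.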